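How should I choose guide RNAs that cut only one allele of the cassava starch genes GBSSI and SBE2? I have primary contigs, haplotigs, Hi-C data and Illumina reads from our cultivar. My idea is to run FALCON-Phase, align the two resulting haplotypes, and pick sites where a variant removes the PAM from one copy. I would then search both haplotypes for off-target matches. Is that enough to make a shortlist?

Searching the phased sequences directly is the normal route, but it assumes that phasing kept everything. Default placement cuts contigs back to their alignments and can drop tens of megabases, heterozygous sequence included. A guide could then look specific because its other target is missing. The evidence extends to only one cassava assembly, so test your cultivar.

Request unzip-style output, since pseudohaplotypes fill gaps with primary sequence and can make a locus look homozygous. Total the primary contigs and haplotigs before and after phasing, tallying unplaced haplotigs separately. Run Merqury on both stages with your Illumina reads. Length and completeness should hold steady, with no growth in the peak of missing heterozygous k-mers.

If unique k-mers leave with the trimmed ends, change coords2hp.py to place entire haplotigs, rerun, and check that they come back. Rescued ends have uncertain position and phase, so require spanning reads for any target in one. Make your shortlist from the default run if it loses little, and from the verified edited run if it does not.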